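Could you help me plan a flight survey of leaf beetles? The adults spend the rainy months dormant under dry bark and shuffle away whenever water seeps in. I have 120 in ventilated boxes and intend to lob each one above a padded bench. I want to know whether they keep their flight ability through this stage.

Lobbing may yield no response even from dormant beetles that can fly, so exploit their retreat from seepage. Half cover an earthen tile with water in a tray, keeping water between it and every wall. Set about 20 beetles on the wet top, which they should want to leave but cannot walk away from. Report takeoffs out of the number placed, noting swimmers separately. This approach comes from one darkling species, so pilot it alongside lobbing, using separate dormant groups. Flight in either proves ability, whereas stillness does not prove its loss.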